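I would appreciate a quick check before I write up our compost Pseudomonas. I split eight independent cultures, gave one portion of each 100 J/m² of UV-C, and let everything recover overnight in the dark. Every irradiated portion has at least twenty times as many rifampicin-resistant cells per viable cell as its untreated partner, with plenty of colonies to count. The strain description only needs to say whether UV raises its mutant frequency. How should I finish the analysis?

You can finish with the data you have. Lower doses become necessary when a harsh exposure yields little or no induction, since killing may have removed the mutants. Your cultures all responded clearly, and that positive stands.

Divide the median irradiated frequency by the median untreated frequency, and support the comparison with a paired signed-rank test. State that the isolate is UV-mutable at 100 J/m², adding survival if you recorded it. Avoid presenting the ratio as its maximum response or crediting a specific polymerase without genetic evidence.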